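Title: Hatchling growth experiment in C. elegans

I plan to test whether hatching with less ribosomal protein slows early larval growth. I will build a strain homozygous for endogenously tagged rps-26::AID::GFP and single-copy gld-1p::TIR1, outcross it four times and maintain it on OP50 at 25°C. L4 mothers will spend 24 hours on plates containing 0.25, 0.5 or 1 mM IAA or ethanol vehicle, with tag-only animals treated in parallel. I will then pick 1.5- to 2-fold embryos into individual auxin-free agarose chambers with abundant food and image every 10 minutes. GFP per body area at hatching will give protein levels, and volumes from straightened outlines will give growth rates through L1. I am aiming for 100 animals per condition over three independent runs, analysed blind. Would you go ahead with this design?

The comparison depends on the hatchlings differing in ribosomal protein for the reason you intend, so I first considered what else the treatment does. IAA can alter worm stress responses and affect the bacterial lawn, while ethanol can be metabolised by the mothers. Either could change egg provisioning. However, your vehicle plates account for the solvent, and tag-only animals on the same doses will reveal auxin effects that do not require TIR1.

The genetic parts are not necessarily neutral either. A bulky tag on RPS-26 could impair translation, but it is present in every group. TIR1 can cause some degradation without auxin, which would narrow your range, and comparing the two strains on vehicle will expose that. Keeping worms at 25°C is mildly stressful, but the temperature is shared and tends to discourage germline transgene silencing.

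But will the hatchlings have less protein at all? The design assumes that any germline TIR1 driver will reduce what reaches the offspring. That seems safe because the germline supplies the egg and gld-1p is a standard germline driver. Yet it acts mainly distally, and loss there need not persist through late oogenesis and embryogenesis.

The outcome cannot be worked out from expression patterns. Experimental results indicate that gld-1p::TIR1 can leave hatchling RPS-26 undiminished even at 1 mM IAA, although the evidence is thin and the reason unknown. Your dose series would then compare essentially identical larvae. By contrast, sun-1p::TIR1, which also acts in early embryos, gives a modest reduction.

I would replace gld-1p with sun-1p and treat L4 mothers with 0.25 mM IAA for 24 hours at 25°C. Confirm a roughly 10 to 15% fall in hatching GFP per area against vehicle before completing the growth runs.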